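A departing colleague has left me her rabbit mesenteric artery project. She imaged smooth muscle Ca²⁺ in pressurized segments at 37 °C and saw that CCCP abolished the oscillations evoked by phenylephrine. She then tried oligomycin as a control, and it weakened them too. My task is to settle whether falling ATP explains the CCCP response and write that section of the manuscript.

ATP could well be limiting in a warm vessel working against pressure. But what else does her control do? Stalling the synthase promotes reactive oxygen species (ROS), and those can weaken oscillations, while CCCP might act by removing the voltage needed for mitochondrial Ca²⁺ uptake. Her traces cannot separate these possibilities.

So I need fresh segments, half of them given 10 µM MitoTEMPO to scavenge mitochondrial oxidants. Within each half, segments will receive vehicle, CCCP at 1 µM or 20 minutes of oligomycin at 1 µM. My key number is how far the scavenger shifts inhibition, defined as 1 − after/before, with each rabbit counted once per condition. I will also follow superoxide and total ROS, checking the probes against pyocyanin and N-acetylcysteine.

If only the oligomycin effect shrinks, it no longer makes the case that CCCP works through ATP. The literature is divided, and rescue in cool, unpressurized arteries may not carry over, so I must test it here. Even without rescue, I will want proof of effective scavenging and an ATP measurement before writing.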